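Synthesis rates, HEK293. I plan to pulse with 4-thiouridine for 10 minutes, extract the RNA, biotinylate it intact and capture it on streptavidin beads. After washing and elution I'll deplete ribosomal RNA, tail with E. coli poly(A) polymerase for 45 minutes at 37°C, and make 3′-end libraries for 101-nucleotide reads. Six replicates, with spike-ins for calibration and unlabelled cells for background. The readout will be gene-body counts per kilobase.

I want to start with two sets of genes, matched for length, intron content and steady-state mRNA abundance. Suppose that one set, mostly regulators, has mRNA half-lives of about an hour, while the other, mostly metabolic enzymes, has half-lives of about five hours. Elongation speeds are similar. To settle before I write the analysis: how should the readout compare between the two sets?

The RNA is captured intact, so the pulldown will include mRNA finished during the pulse, along with some unlabelled mature mRNA stuck to the beads. Since the sets have equal steady-state abundance, a readout dominated by old mRNA would make them look alike.

That would require mature molecules to contribute gene-body counts. In a 3′-end library, however, their reads fall at the polyadenylation site, however abundant they are. They cost sequencing depth but stay out of a window that stops a few hundred bases short of those sites. Broken or internally primed old RNA should add little after washing, especially across introns, and the unlabelled samples measure that background. Gene-body counts will therefore mainly represent growing chains.

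At steady state, synthesis equals abundance multiplied by the decay constant, which is ln 2 divided by the half-life. The constants are about 0.69 per hour for the regulators and 0.14 per hour for the enzymes. Equal abundance thus requires about five times as much synthesis of the regulators. Polymerase density is synthesis rate divided by elongation speed, and the speeds are similar, so that ratio carries through to the counts.

The regulators should give roughly five times the gene-body counts per kilobase. Growth dilution, with a doubling time of about a day, would trim this to a little over fourfold, which six replicates should resolve easily.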